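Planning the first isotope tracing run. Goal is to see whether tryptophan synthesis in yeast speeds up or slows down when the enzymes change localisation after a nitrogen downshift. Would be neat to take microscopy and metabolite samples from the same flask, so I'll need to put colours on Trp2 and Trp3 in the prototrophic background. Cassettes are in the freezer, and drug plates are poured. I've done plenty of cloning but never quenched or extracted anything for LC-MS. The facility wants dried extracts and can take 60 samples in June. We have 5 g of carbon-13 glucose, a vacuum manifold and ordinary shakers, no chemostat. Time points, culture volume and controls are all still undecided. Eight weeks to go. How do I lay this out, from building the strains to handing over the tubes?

I would give short carbon-13 glucose pulses before and after the downshift, measuring both tryptophan labelling and pool size, since you need both to estimate synthesis.

In weeks 1 to 3, tag Trp2 and Trp3 singly and together at their C termini with your brightest monomeric green and red proteins, using different drug markers. Check junctions by PCR and confirm that single and double tags localise alike. Ask the facility now about cell amounts, solvent and a deuterated tryptophan internal standard.

The two form a complex, so individually harmless tags might together block tryptophan synthesis, which rich medium would hide. Spot tenfold dilutions of washed parent, singles and two independent doubles on minimal medium with and without tryptophan, and compare liquid growth through one redilution without it. If only the doubles need tryptophan, move or change a tag and retest, or split the replicates between the singles. Supplementing would leave the defect and inhibit the pathway you are measuring.

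In week 4, use imaging to choose early and late times, perhaps 30 and 120 minutes. Grow cells at 30 degrees in minimal medium without amino acids to OD 0.5, then filter, wash and transfer into warm low-nitrogen medium. Transfer controls into normal medium.

In week 5, practise quenching. Filter about 5 mL onto nylon and immediately plunge the membrane into 1 mL of 40:40:20 acetonitrile, methanol and water at minus 20 degrees, containing the standard. Extract for 20 minutes, spin cold and keep the supernatant. Request a six-sample pilot to check signal and labelling speed.

Run the experiment in weeks 6 and 7 with four conditions: before the shift, early, late and mock-shifted. Three biological replicates sampled at 0, 2, 5 and 15 minutes of labelling make 48 samples, leaving six for blanks and the untagged parent after the pilot. Use 30 mL cultures in 1% glucose and add another 1% as labelled glucose, which avoids a second filtration and gives roughly 50% enrichment. Twelve flasks use 3.6 g. Image cells and record OD from each flask at the pulse.

In week 8, dry the extracts without heat, store at minus 80 and deliver randomised on dry ice. Ask for phosphoenolpyruvate and serine labelling too, because slower precursor labelling after the downshift could masquerade as slower tryptophan synthesis.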